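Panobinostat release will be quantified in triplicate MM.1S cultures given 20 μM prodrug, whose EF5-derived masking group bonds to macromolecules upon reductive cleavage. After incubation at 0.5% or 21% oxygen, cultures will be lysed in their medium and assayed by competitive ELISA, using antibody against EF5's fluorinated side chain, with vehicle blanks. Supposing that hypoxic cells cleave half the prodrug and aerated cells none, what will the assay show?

The assay will show about the same signal at both oxygen levels, well above the vehicle blanks, and will not measure panobinostat release.

The antibody recognises the fluorinated side chain, which is present on both the intact prodrug and the cleaved masking group. This would matter little if unbound compound were washed away, as it is in ordinary EF5 staining. Here, however, cells are lysed in their medium, so everything added stays in the sample, and a competitive ELISA responds to free small molecules as well as to adducts.

Aerated cultures will contain 20 μM epitope as intact prodrug. Hypoxic cultures will contain 10 μM as prodrug and 10 μM as adducts or other cleavage products, again totalling 20 μM. Any difference would reflect how well the antibody binds each form, and could not be read as the fraction cleaved. Vehicle blanks contain no epitope and cannot correct for this.

The plan should therefore change. Release will be measured by LC-MS/MS of free panobinostat and remaining prodrug in extracts of cells plus medium, with a cell-free prodrug control for spontaneous cleavage. This should give up to about 10 μM panobinostat under hypoxia and essentially none in air. The ELISA can provide supporting evidence of activation if macromolecules are first precipitated and washed thoroughly to remove intact prodrug.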